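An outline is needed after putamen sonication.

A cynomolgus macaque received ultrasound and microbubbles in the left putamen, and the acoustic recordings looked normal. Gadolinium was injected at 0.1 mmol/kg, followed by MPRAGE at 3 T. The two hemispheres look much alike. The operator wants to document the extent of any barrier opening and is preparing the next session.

Replace the post-contrast scan with T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo), using TR 700 ms and TE around 6.4 ms. An opening may be present but masked by MPRAGE's tissue contrast. Substituting FLASH is an incomplete fix, since circulating gadolinium lights up vessels that mimic leakage. SPACE attenuates that flowing blood too. Outline the remaining enhancement after ruling out slow veins and choroid plexus in three planes. This remedy has a mixed record across labs, so verify it against a same-session gradient echo scan.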